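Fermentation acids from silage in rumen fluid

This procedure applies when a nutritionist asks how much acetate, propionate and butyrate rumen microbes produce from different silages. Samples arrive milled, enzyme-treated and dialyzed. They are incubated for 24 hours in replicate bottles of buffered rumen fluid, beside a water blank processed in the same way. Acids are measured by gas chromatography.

The acid in a finished bottle comes from the silage, the rumen fluid and microbial activity. Silage is rich in acids, and some may remain after dialysis. The blank cannot account for that share.

1. Sample every bottle, including blanks, immediately after adding rumen fluid. This step matters most, because each silage may start at a different level.
2. Centrifuge at once and freeze the supernatant, since continued fermentation would distort the baseline.
3. Sample again at 5, 10, 16 and 24 hours, because acids can accumulate and then be consumed.
4. Subtract each bottle's initial concentration from its later ones, then subtract the blank's mean change. This gives the silage's net effect, whereas comparing endpoints alone can make a loss look like a gain.
5. Assay the uninoculated preparation, as retention through dialysis is not well characterized. Its concentration times its volume fraction, plus the buffer and rumen fluid contributions, should match the baseline.
6. Report initial values beside net effects and their uncertainty, because carryover can be just as repeatable as production.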